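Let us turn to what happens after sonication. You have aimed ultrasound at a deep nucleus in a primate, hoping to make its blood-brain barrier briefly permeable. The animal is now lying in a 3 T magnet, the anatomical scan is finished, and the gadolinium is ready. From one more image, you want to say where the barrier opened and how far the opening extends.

Ask yourselves where the contrast agent will be. A little will have seeped into the target, and plenty will still be traveling through vessels. Our familiar MPRAGE has such strong tissue contrast that a slight brightening of gray matter is easy to overlook. Would FLASH help? It gives you a quieter background, certainly, but the vessels glow, and you may draw them into your opening.

The sequence to remember is T1-weighted three-dimensional variable-flip-angle turbo spin echo, or T1-SPACE. Over its long series of echoes, blood in motion fades, whereas escaped gadolinium stays put and stays visible.

Load the manufacturer's T1 protocol and ask for a 700 millisecond repetition time, an echo time of about 6.4 milliseconds, and voxels half a millimeter on each side. Give 0.1 millimoles per kilogram, scan after a consistent delay, register, and mark enhancement all along the beam. Leave out the choroid plexus and any slow veins.

This may not win everywhere, as laboratories have had differing outcomes. Test it against gradient echo yourselves, and make sure the unsonicated side shows no similar spots.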